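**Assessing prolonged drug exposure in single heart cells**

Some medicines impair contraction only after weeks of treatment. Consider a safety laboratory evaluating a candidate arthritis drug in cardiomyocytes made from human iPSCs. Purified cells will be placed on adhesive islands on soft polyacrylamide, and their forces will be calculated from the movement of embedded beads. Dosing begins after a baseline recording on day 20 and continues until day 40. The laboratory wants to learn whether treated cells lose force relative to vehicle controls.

Such an assay needs controls that stay healthy, so keep the cells in lactate purification medium for its entire length. The customary return to glucose looks better in a short pilot because it yields larger, stronger cells at baseline. Those cells subsequently tend to weaken and die sooner, particularly on stiff gels, leaving any drug effect to be read against failing controls.

1. From about day 12, purify for four days in glucose-free RPMI 1640 containing glutamine, B27 with insulin, and 4 mM sodium DL-lactate.
2. Continue with this formulation. The cells need no recovery period in glucose.
3. Seed the gels around day 17, supplementing the same medium with 5 µM Y-27632 and 5% KnockOut Serum Replacement for the first 24 hours only.
4. Set the starting count equal to the required final count divided by expected retention. Even in lactate, only about a third may remain measurable on soft gels, so 40 final cells per group calls for about 120 initially. Stiffer gels or harmful doses need a larger margin, set by a pilot.
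5. Change the medium every two days, including drug or vehicle once the baseline is recorded.
6. Store stage coordinates and record on days 20, 30 and 40 at 1 Hz, verifying that each cell follows the stimulus.
7. Divide each force by that cell's day 20 value and report geometric means, as forces are approximately lognormal. Give retention too, because a drug that kills weak cells can appear to strengthen the population.

Support for this feeding scheme comes from a single healthy line, and experience elsewhere is mixed. Before testing compounds, compare vehicle-treated cells in lactate and glucose through day 40. Fatty acid maturation media would need their own comparison against lactate, and disease lines need a separate tolerance check.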